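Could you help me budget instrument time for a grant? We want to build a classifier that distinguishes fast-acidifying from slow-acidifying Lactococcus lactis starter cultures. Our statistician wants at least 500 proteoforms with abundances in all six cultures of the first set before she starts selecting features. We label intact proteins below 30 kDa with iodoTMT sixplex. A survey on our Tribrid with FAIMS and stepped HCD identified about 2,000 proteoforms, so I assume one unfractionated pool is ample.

The usual budget treats nearly every identification as a usable feature, which could overstate your table tenfold. Only proteoforms with cysteine carry the tag, and intact ions release its reporters poorly at sequencing energies. Stepped HCD at 30/40/50% may deliver six channels for just a quarter of the tagged identifications, however sensible their ratios appear.

Base the request on identifications × cysteine-containing fraction × reporter completeness. Assuming a bacterial cysteine fraction of 0.4, your present settings project to 2,000 × 0.4 × 0.25 = 200 features. I would propose this instead.

1. Fragment each precursor twice, with 25% CID to identify it and 80% HCD to quantify it. Identifications should fall by about 30% while completeness roughly doubles, projecting to 1,400 × 0.4 × 0.6, or about 340 features. That still misses your target.
2. Keep FAIMS, stepping its compensation voltages for depth and reduced compression, and begin with 2 m/z isolation.
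3. Have FLASHDeconv merge reporter signal across scans that match in deconvolved mass within 10 ppm and 30 seconds, including those without an identification.
4. Give your statistician only cysteine-containing entries with six measured channels. Treat reporter signal on other entries as a sign of co-isolation.
5. Budget for fractionating the pooled sample. Ten gel fractions might double the count, taking you past 500, for around seven or eight times the instrument hours.
6. Before submitting, try the paired scans on one pool and recalculate with your own cysteine fraction and completeness. The defaults have a narrow basis, and other energies may work better.
7. Include a control in which a proteome labeled at known ratios is mixed into a different, evenly labeled proteome. It will show how much compression shrinks the differences your classifier depends on.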